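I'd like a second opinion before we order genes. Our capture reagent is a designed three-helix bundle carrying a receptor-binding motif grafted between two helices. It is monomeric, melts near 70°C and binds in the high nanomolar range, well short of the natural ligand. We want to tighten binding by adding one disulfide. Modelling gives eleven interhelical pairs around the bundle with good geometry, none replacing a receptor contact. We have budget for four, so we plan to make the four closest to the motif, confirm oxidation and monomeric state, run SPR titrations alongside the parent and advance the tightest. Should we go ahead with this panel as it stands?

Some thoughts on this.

What I want is tighter binding, and a disulfide helps only if it favours the conformation the receptor accepts. With a melting point near 70°C, the parent should already be almost entirely folded, so extra global stability buys little. Any gain probably has to come from restricting motion or adjusting how the helices hold the motif.

Lost contacts seem a small risk because none of the pairs replaces one. Incomplete oxidation and disulfide-linked dimers could mislead, especially through avidity in SPR, but the planned checks cover both.

That leaves the choice of the four nearest sites, which assumes that proximity predicts benefit. Good modelled geometry tells me that a bond can form in the model, but I don't know that the model holds the graft in its bound shape. The gap to the natural ligand could reflect floppiness, a slightly wrong shape or missing contacts. If the shape is wrong, a neighbouring crosslink could lock in the error or prevent an adjustment needed for binding. Meanwhile, helices are stiff enough that tying their far ends can change packing and splaying at the motif while leaving it some local freedom.

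So four clustered disulfides may amount to the same bet placed four times. All could be oxidized, monomeric and no better than the parent, and nothing in the experiment would reveal that a useful site lay among the other seven. I can't say that a distant site will win, but I am fairly confident that distance is too weak a predictor to spend the whole budget on.

I would change the panel before ordering. Keep the best site near the motif, take one midway along the bundle and two toward the far end, covering different helix pairs where possible. Then run the checks and SPR comparison as planned.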